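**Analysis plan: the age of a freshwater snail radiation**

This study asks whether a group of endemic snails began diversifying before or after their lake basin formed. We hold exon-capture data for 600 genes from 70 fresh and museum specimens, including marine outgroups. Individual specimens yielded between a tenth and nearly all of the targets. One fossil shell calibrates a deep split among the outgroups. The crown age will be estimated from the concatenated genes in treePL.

**Rationale.** The estimate scales roughly with crown depth divided by calibrated node depth. Sequence processing can change this ratio by tens of percent under an unchanged topology, and resampling one matrix will not detect it. How far this applies to snails is uncertain, so we will measure it.

**Primary analysis.** We will cross two alignment methods, one codon-aware, with minimum gene recoveries of 15%, 50% and 80% per specimen, retaining the taxa that define both nodes. Each matrix will receive its own branch lengths, smoothing cross-validation and dated bootstraps. The calibration will stay constant.

**Follow-up.** Non-overlapping intervals will prompt inspection of depth ratios, outgroup alignments and long tips, followed by reruns on shared specimens with one step changed at a time. Calibration age and clock model will be varied for the preferred, youngest and oldest versions.

**Reporting.** We will list every estimate and interval, select one by data quality, and lead with the sensitivity range. We will place the radiation before or after basin formation only if all defensible analyses agree.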